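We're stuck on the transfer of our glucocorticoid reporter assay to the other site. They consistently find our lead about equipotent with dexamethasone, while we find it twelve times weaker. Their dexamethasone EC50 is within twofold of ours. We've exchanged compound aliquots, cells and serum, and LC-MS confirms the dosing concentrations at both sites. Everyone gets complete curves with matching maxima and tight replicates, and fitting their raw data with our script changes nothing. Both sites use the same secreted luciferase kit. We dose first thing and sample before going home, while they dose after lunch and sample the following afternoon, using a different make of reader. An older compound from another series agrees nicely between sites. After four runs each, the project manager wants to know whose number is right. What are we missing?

My best bet is exposure time: you sample at roughly eight hours and they sample at roughly 24. Both numbers may be right. Dexamethasone and the older compound would agree if they reach their final potency quickly.

There are three explanations worth considering, likeliest first:

- Your lead equilibrates slowly, through cell entry or receptor binding. Low concentrations catch up overnight, while saturating ones can give a full response early.
- The cells gradually convert it to a more potent metabolite, especially plausible if it is an ester. LC-MS of dosing solutions would miss that.
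- It accumulates in cells over time, raising exposure at the receptor.

At both sites, dose parallel plates with the lead and dexamethasone from one dilution series each, and sample at exactly 8 and 24 hours. If relative potency follows time, you have your answer. Because secreted luciferase accumulates, also wash some wells at 22 hours, replace the compound and collect two hours later to see the late response alone. LC-MS of cells and medium at both times will help separate conversion from uptake.

The reader is unlikely to shift just one compound, but if the gap survives matched timing, read the same supernatants on both instruments and compare plates and seeding density.

Tell the project manager that the protocols probably measure different things. Fix one incubation time for both sites, and report both time points for this series.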